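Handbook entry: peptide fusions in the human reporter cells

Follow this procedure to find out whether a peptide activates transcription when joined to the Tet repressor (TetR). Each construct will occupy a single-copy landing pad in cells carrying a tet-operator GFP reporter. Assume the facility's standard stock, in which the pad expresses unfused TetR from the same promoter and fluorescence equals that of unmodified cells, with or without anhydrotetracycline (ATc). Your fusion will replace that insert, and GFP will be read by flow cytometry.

Drug-repressible fluorescence misleads when TetR produces signal without any added domain. That happens in Plasmodium berghei blood stages, where TetR alone can match a fusion that ATc shuts off. Here, the stock already expresses unfused TetR from the same site and promoter, and it reads at background. There is no TetR signal to mistake for the peptide's, so the ordinary test applies.

1. Exchange the pad insert for your fusion and select the cells, so that every construct is expressed from the same position.
2. Split the culture and add ATc to one half. The drug releases the fusion from the operators and shows whether expression depends on its binding.
3. Grow both halves long enough for existing GFP to clear, because leftover protein hides shut-off.
4. Record mean GFP in live single cells, using unmodified cells to set the background.
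5. Score the peptide as an activator when untreated cells are reproducibly above background and ATc turns the signal off.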